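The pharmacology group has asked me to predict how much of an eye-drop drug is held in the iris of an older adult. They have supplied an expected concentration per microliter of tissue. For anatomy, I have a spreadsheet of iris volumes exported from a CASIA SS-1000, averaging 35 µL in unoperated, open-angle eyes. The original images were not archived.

Drug amount is concentration times volume, so any missing tissue carries straight into my prediction. Automatic outlines commonly trim the iris root and pupil margin, which would leave my answer roughly 7-10% low. Without images I cannot redraw them. Once I have confirmed that the software is comparable, I will add 3-3.5 µL and use about 38-38.5 µL, calling it an estimate. The offset is thinly established and differs among eyes, so I will also run 35 and 43 µL to see whether the group's conclusion changes.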